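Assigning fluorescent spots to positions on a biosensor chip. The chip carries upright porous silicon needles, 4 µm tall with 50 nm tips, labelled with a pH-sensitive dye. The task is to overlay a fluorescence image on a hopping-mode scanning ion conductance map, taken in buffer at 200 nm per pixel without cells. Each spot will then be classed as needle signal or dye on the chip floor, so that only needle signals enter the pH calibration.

Likely fault: With the pipette vertical, bare needles like these vanish at this pixel size instead of appearing as broadened peaks. Real needle signals then overlie apparently flat silicon and get discarded as background. Realigning the overlay cannot restore missing features.

Remedy: Move to a fresh patch and set both the pipette and its hopping axis to about 33° above the substrate. Estimate the minimum hop as height divided by sin 33°, which means exceeding 7.3 µm here. Needles resemble steps in the raw image, so correct the slope and then rotate the data before registration. The accuracy of the processed dimensions has not been established, so test the alignment against broad landmarks visible in both images.

Coverage: Only faces turned toward the pipette appear. Each needle casts a shadow of roughly its height divided by tan 33°, about 6 µm, which can conceal its neighbours' lower shafts.

Classify spots against the processed tilted map. Leave unmatched spots in shadows unassigned, and calibrate with those that match a visible needle.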